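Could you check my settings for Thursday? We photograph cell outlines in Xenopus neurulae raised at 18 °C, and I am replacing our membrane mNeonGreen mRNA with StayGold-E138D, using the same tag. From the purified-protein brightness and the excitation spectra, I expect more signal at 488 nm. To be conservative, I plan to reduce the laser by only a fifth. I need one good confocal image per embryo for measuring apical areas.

That reduction could give you underexposed outlines, because purified-protein figures ignore how much fluorescent protein an embryo accumulates. In day-old zebrafish expressing membrane-targeted, codon-optimised mRNA, E138D gives about half mNeonGreen's signal, mBaoJin is also dimmer, and mStayGold merely equals it. Their strength is photostability, and bleaching hardly matters for one image.

Try double power, but remeasure, since frogs may differ. Co-inject each green mRNA with equally tagged mScarlet3 mRNA and image at identical settings. Divide E138D's mean background-subtracted green/red ratio by mNeonGreen's to obtain B. Below saturation, use your old power divided by B.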